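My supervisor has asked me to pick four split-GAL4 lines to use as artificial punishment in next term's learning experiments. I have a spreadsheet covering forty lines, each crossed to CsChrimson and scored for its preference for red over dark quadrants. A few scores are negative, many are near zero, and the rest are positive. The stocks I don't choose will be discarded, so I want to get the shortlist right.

Ordinarily I would keep lines significantly below zero, but that could discard useful punishers. Empty split-GAL4 flies with the effector can like red light, even when empty GAL4 flies don't, so my zeros may be aversive. The evidence is thin enough that I must check here. I'll cross both empty hemidrivers to our CsChrimson stock, interleave those flies with retested candidates under identical conditions, and subtract their mean score from each line's. Lines reliably below that control, allowing for multiple comparisons, make the shortlist. Until then, every stock stays.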